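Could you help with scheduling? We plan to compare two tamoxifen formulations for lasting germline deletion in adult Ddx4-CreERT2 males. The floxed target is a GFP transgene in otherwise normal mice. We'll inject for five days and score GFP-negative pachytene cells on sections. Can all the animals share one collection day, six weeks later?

Yes. A single harvest long after induction can mislead when the affected cells drop out in the meantime. With a gene that spermatocytes need, the protein can vanish within days, deficient cells die unreplaced, and escapers take over. That calls for closely spaced early samples.

But such selection requires deletion to harm the cell, and germ cells have no need of GFP. Deleted stem cells will go on supplying spermatocytes, so the negative fraction at six weeks reports the lasting deletion that you want to compare. Book the one day, randomise littermates between formulations, score the sections blind, and treat each mouse as one replicate.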